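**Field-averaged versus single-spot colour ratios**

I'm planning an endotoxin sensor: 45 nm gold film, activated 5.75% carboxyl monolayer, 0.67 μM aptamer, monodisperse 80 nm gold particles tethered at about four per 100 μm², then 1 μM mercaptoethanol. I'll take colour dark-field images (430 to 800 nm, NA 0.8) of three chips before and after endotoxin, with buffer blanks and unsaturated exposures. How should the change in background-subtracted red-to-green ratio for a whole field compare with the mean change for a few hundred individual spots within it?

Both measurements draw on the same particles, so the question is what else the field includes and how it weights them. At four particles per 100 μm², your spots are about 5 μm apart and well resolved at NA 0.8, but cover only roughly 2 to 4% of the image. Faint scatter from the remaining film could therefore add up to as much light as the particles give. If left in, an equal, unchanging background would roughly halve the ratio change, and buffer blanks would not restore it. You are subtracting background, though, and the abundant empty film gives you a good estimate in each channel. Provided that you use it for each image, rather than a camera dark frame alone, a residual error of a few percent should have little effect.

The averaging also differs. The field ratio is total red divided by total green, which weights each particle by its green brightness, whereas the spot mean weights them equally. A large disagreement would need a strong link between brightness and response, or enough bright clumps and dust to supply a substantial share of the light. Gap variation will create some such link, but monodisperse, sparsely tethered particles should keep it moderate, and bright debris will be obvious in your images. Stuck or unresponsive particles dilute both measurements, as long as you don't select spots for having changed.

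You should expect the two changes to agree in direction and be similar in size, though not identical. The field value may be somewhat smaller if particles that stay green carry extra weight. Individual spots will vary widely, but averaging a few hundred reduces that scatter roughly fifteen- to twentyfold. The whole-field ratio is therefore a reasonable readout, and summing red and green over your selected spots before dividing will show whether any small discrepancy comes from weighting or background.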